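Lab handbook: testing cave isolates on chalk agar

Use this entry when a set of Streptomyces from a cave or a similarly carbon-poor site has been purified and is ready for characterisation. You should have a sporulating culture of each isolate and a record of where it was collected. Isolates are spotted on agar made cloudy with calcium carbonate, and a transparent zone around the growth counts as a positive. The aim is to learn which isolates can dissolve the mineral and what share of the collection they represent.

1. Prepare the primary medium with no added sugar. Per litre, use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Omitting the customary glucose matters more than any other step. Although sugar can supply acid, it can also suppress clearing on this base, for unknown reasons. A screen with glucose in every plate may miss most dissolvers.

2. Prepare the same medium with 5 g/l glucose. A few isolates may need sugar, and changing only one ingredient reveals its effect.

3. If there is room, add 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. Here sugar promotes clearing, probably because its acids offset ammonia from amino acid breakdown. The sugar-free nutrient plate is the least likely to show halos, so drop it first.

4. Spot every isolate on every medium and incubate at 28°C for four weeks. Include uninoculated plates to reveal changes unrelated to growth.

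5. Score growth and clearing separately, because an isolate that failed to grow has not had a fair test.

6. Report the fraction positive on each medium and on at least one. The latter is a lower bound, since other conditions might reveal more. Name the nitrogen source, because ammonium salts can cause acidification during growth.

7. Compare the number clearing only without glucose with the number clearing only with it. The evidence for suppression is narrow, so establish its direction in your own collection.

8. Accept a negative only after testing on sugar-free minimal agar, and write "no detectable dissolution" with the media named. Strong growth, matching replicates and acid indicator tests cannot exclude suppression.

9. Describe positives as showing laboratory capacity. Halos establish neither dissolution in the cave nor uptake of carbonate carbon, since agar and asparagine also contain carbon.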